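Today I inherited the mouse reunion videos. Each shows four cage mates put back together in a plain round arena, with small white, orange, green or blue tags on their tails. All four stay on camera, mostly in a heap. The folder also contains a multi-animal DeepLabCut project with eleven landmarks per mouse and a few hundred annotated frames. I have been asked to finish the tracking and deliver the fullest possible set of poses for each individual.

My first impulse is to keep annotating, but what would that fix? In a heap, this pipeline has to decide which detected nose belongs with which body, and it drops points when it cannot. Even several times as many labels would probably leave me with similar holes.

I can tell the mice apart by their tags, and a network can learn that too. So I'll start a single-animal project and treat the group as one creature with 44 parts, from `white_nose` to `blue_tailbase`. Each name gets a coordinate in every frame. I'll convert the existing labels, verifying each against its tag, and link the skeleton only within mice. Then I'll add batches of about 200 frames, rich in heaps, until held-out accuracy stops climbing.

A full spreadsheet won't prove success, and this approach hasn't been tested widely. I'll hand-label unseen frames and ask what fraction of all those points each model gets right, counting blanks as failures. I'll also screen for jumps and stretched bodies, since forced guesses can land badly.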